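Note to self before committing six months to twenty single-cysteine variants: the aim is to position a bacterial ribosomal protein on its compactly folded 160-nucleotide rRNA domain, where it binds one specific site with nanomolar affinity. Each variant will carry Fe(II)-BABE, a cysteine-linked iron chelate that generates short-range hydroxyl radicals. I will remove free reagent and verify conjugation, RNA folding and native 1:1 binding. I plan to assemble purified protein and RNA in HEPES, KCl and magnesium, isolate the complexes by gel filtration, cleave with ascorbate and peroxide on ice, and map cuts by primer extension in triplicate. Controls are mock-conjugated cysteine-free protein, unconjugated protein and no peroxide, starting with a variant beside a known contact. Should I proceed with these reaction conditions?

A band should mean that tethered iron sat near that nucleotide, so what else distinguishes your experimental lane from its controls? The protein carries a mutation and a bulky chelate, either of which could shift it on the RNA. You are verifying folding and native 1:1 binding, though, and a badly displaced variant would also disagree with its neighbours. Conjugation could bring along loose iron or label something other than cysteine, but cleanup and the mock-conjugated cysteine-free protein cover that. Nicks and structure-dependent reverse transcriptase stops will appear in the unconjugated and no-peroxide lanes.

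Could unbound protein cut from the wrong place? Gel filtration removes the excess. Some complex may dissociate on dilution, but with nanomolar affinity and a single specific site, released protein should strongly prefer that site to weaker ones. Radicals made out in solution would give faint, diffuse background rather than a patch that moves with the cysteine.

The buffer deserves a moment, because HEPES scavenges hydroxyl radicals, as I know from its chemistry. That can seriously weaken footprinting with free iron, where radicals travel through bulk solution. Here they are generated within a nanometre or two of their targets, so ordinary buffer concentrations mostly remove those that wander away. HEPES is also customary for tethered probing. You list no glycerol or thiol, magnesium will not readily displace iron from this chelate, and working on ice helps preserve the complex.

That leaves differences among the variants themselves. Some will face solvent or tightly buried backbone and cut little, while labelling yields will vary. Those affect intensity, but the positioning rests on where cuts appear, and twenty sites give useful redundancy on a compact 160-nucleotide domain. Could the chemistry simply be too weak throughout? Your opening variant beside a known contact will reveal that long before six months are spent.

I can't find a surviving objection that the design doesn't already answer, and I'm quite confident in these conditions. Proceed with them unchanged, starting with that variant.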